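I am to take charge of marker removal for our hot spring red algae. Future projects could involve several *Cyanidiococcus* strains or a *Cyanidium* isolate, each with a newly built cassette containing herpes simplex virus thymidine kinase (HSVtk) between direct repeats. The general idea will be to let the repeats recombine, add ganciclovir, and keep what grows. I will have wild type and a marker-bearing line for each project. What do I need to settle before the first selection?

I need to know that the drug kills each marker line. In haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 carrying HSVtk fused to chloramphenicol acetyltransferase, ganciclovir barely slows growth, whereas 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) kills most marker-bearing cells and spares wild type. I cannot assume either result for my combinations, but if ganciclovir is equally weak in them, I will mostly pick clones that still carry the cassette.

Each project will therefore begin with wild type and the marker line growing for 7 days in a 24-well plate. I will use the medium and temperature intended for selection, chosen to suit that alga. Both strains get drug-free wells, a ganciclovir series up to 2 mg/mL, and a separate 5-FdU series that includes 10 and 20 µg/mL.

I want a dose that kills only the marker line. If ganciclovir provides one, I will keep it. If neither drug does, I will check HSVtk sequence and expression and widen the doses. If only 5-FdU does, I will select at that dose, allow 3 weeks, and confirm marker loss in clones by PCR.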